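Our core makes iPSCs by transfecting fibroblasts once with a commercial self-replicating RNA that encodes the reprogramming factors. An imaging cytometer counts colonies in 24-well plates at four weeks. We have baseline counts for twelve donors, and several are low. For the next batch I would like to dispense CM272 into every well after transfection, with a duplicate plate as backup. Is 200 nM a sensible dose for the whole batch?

Every colony your imager counts comes from a cell in which that RNA kept copying itself and supplying factors. Such replication is sensitive to type I interferon responses, and CM272 turns on those response genes in fibroblasts. Plan for the possibility of losing the whole treated batch, duplicate plate included.

CM272 can abolish colony formation with Sendai, another replicating RNA vector, even though it improves lentiviral and episomal yields around threefold. It only helps existing factors engage chromatin, so it cannot compensate for their disappearance. The Sendai evidence is slim, interferon has not been proved responsible, and applying the warning to your RNA is a precaution. Here is how to proceed.

1. Run production without CM272. For each donor, divide the colonies you need by the untreated yield per well and add spares. This is the decision that protects the batch.

2. Move donors that need the drug to episomal plasmids, treating after transfection. If integration is allowed, you can instead use inducible lentivirus and treat for the 48 hours directly before doxycycline.

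3. Titrate from 200 nM for 48 hours. Look for a fall in H3K9me2 relative to total H3 while the cells keep proliferating. There is little room to go higher.

4. Assay OAS1, MX1 and MX2 in treated and vehicle fibroblasts. If they rise, assume the drug and your RNA together could yield zero.

5. Test that pairing only on a side plate, with about three wells per arm. Measure vector RNA and viability over the first week. Healthy cells that lose the RNA suggest antiviral restriction, whereas dying cells suggest toxicity. Do not presume that dosing beforehand and washing out solves it, as the antiviral genes are active by the end of treatment.

6. At about day 30, compare colonies per seeded cell with vehicle for the same donor and vector. Scale up only a condition that has actually improved that figure.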